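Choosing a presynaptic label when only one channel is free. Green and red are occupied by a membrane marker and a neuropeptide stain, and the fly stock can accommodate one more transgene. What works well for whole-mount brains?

Use epitope-tagged neuronal synaptobrevin (nSyb) under UAS control, ideally with HA, and an Alexa Fluor 647 secondary. It needs one transgene, adds no green or red fluorescence, and benefits from the low far-red background in fly brains. HA-tagged synaptotagmin is a fallback, but in peptidergic cells it may mainly follow dense-core vesicles, duplicating your peptide stain and missing clear-vesicle synapses.

Fix in 4% paraformaldehyde for 20 to 30 minutes, then try rat anti-HA 3F10 at 1:200 for two nights at 4°C. Choose another host if your other primaries include rat, use cross-adsorbed secondaries, and run a no-driver control.

Both markers show boutons well but can spread along neurites with strong drivers, so confirm peptide-free puncta with an active-zone marker or EM. For counting active zones, V5-tagged Brp through STaR is better, provided the stock already has a suitable FLP source. The common Brp-short fusions would clash with your occupied channels, and nc82 labels every neuron's active zones, making yours hard to pick out.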